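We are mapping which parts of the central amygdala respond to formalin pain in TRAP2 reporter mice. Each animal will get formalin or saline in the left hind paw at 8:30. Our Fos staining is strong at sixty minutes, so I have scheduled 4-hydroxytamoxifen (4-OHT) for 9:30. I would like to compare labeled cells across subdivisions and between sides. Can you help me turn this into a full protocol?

Matching 4-OHT to peak Fos is the standard choice, but here it also captures neurons activated by handling and the needle. Their CreER lingers, and the drug acts for hours, so even a two-hour wait leaves extra labeling. Saline controls reveal this without telling you which cells to discount.

Move your dose to 13:30, five hours after the paw injection. By then the procedural response has largely faded, while formalin-driven activity persists.

1. Habituate the mice for five days. House them singly from three days before labeling until the day after. Avoid general anesthesia during labeling, since it activates this region.
2. Prepare fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80, and inject 50 mg/kg intraperitoneally. An oil vehicle would need its own timing check.
3. Before the main cohort, try formalin and saline at both two and five hours, plus a group given 4-OHT alone. Keep the delay that brings saline close to that baseline while formalin remains high, even if it yields fewer cells. This decision matters most.
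4. Count each subdivision on each side at matched rostrocaudal levels.
5. Confirm that treatment leaves primary visual cortex labeling unchanged. Then divide each amygdala density by the same animal's visual cortex density to correct for background.
6. Test whether this ratio is higher after formalin than saline, with mice as the replicates.

The evidence for five hours is preliminary, and the best delay may differ between mouse lines, which is why you need the pilot. Late dosing also favors cells active as sensitization develops and may miss those active only during acute pain. If you want those early cells, shorten the delay and accept that some labeling will reflect the injection procedure.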